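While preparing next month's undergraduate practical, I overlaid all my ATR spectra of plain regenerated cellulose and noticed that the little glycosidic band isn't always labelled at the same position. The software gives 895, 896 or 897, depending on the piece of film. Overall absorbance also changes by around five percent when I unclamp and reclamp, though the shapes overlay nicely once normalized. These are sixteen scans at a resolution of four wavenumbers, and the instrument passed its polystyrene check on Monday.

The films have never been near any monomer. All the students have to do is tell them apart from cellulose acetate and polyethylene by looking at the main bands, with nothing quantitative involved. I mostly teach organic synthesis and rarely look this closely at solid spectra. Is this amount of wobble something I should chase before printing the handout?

No, that wobble is normal, so go ahead and print. At a resolution of four wavenumbers, a little noise easily moves the picked maximum of a weak, broad band by one or two. A five percent change on reclamping just reflects contact with the crystal, and your matching normalized spectra and polystyrene check are all the reassurance you need.

For the handout, I'd give approximate positions in wavenumbers and have the students work through this key:

1. A strong carbonyl band near 1740, with another strong band near 1220, identifies cellulose acetate.
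2. A broad hydroxyl band around 3350 and a strong envelope near 1020, without the strong carbonyl, identify regenerated cellulose. Your small band can be listed as "about 895".
3. Two sharp, strong bands near 2915 and 2850, with smaller ones near 1470 and 720 and little else, identify polyethylene.

Add a sentence such as "Peak positions may differ by a few wavenumbers, and overall intensity depends on contact with the crystal, so compare the pattern of bands." It is also worth mentioning that absorbed water gives cellulose a modest band near 1640, which students often mistake for a carbonyl.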